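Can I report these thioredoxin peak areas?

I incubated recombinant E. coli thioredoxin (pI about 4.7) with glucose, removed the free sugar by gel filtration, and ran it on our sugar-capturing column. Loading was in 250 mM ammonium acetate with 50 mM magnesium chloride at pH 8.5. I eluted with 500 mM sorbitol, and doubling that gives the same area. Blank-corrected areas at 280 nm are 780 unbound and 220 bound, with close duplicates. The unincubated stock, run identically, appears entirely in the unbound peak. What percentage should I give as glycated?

Give 22% apparent glycation, from the ordinary calculation: 220 / (220 + 780).

The time to distrust a boronate buffer like yours is when its salt and magnesium make an unglycated acidic protein adhere to the column. That shows up as a sizeable bound peak in unstressed material. The remedy then is to omit magnesium and reduce ammonium acetate toward 100 mM, as far as the runs stay reproducible.

Your unincubated stock passes straight through in the very same buffer, so the salt is not retaining ordinary thioredoxin. Keep your conditions. There is no background for a weaker buffer to remove, and reducing salt could cost you some capture of glycated molecules. Your elution is adequate as well, since extra sorbitol brings off nothing further.

In the write-up, give the mean and spread of the duplicates, list the buffers, and say that the stock showed no detectable binding. The word "apparent" is appropriate because UV measures retention without identifying what was retained. Intact masses of the two fractions provide the usual confirmation, with each glucose adding 162 Da.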